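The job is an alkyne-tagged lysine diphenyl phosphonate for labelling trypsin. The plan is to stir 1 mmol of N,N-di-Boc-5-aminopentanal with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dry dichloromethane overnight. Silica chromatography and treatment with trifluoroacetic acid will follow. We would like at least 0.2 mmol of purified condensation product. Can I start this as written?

I notice that a protecting group chosen because acid removes it must first survive a night with an acidic catalyst. When the conditions for building a molecule resemble those for unmasking it, some unmasking may come early. That is costly if the exposed group can attack the very site needed for the reaction.

In my flask, losing just one Boc would leave mono-Boc aminopentanal, which cyclises. That explanation is unproven, but the outcome is known: double Boc protection gives 5% or less in this condensation. I would have at most 0.05 mmol, and could waste days drying solvents in search of the rest.

So I need a different aldehyde, 5-azidopentanal, which gives about 60–70% even with this alkyne present.

I'll heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours, extract into ether, and wash out inorganic azide before any contact with dichloromethane, acid or copper. Small organic azides can explode, so this stays small, shielded and undistilled. Dess-Martin oxidation for 4 hours gives the aldehyde.

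Copper triflate in dichloromethane can stay, since it suits triphenyl phosphite: 16 hours at room temperature, without reductants. In place of the acid deprotection, I'll use polymer-supported triphenylphosphine in THF for about 72 hours, with water to hydrolyse the intermediate.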